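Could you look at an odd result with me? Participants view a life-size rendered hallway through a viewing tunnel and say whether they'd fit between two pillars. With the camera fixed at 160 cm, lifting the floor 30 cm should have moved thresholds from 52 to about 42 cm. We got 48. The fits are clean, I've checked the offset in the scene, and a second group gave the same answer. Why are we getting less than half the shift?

Most likely, eye height is only one of the cues setting the scale. Your replicated 4 cm shift suggests a weight of about 0.4 for geometric eye height.

- Other cues may be holding the scale steady. Disparity and parallax reveal the screen distance, while tiles and fittings supply familiar sizes. Try one eye, a chin rest and noise textures.
- Perceived eye level may rise with the floor. Average six to ten settings of a line to eye level per person and scene. If its height above the floor falls less than 19%, that may explain some of the shortfall. Report thresholds divided by both subjective and geometric eye height.
- People may see a platform and partly judge from their own floor. Mask the real floor and any step edge.
- Identical width ranges may pull thresholds together. Use interleaved staircases.

Test six people with all these changes, asking afterwards where the floor seemed to be. If thresholds shift by nearly 19%, restore features one at a time to find the cause. Otherwise, run four or five floor heights and report the slope of log threshold against log eye height.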